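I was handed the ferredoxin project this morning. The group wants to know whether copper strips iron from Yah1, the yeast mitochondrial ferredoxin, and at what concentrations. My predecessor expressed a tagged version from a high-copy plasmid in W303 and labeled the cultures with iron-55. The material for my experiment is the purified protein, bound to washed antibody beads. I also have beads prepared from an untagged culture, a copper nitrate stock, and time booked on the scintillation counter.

Most people would split the beads, add a copper series, and count the iron that remains. Is there any reason for me to do otherwise?

W303 gives me a moment's pause. It would matter if I were asking whether extra ferredoxin improves growth in copper. That protection can appear in Hap1-defective BY4741 and stay hidden in Hap1-proficient cells, perhaps because they have reserve capacity. But my tubes contain purified protein. There is no cellular reserve to compensate for damage and no growth response to be masked. The ordinary experiment is right, and I do not need to remake the material in another strain.

1. I will count a small aliquot alongside the untagged beads, to make sure the specific signal is well above background.
2. I will divide the beads equally, using a buffer without strong chelators and keeping oxygen exposure and any reductant the same in every tube.
3. I will add a range of copper concentrations, including zero, and incubate all tubes for the same time at the same temperature. The untreated tube will account for spontaneous cluster decay.
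4. I will collect the supernatants, wash the beads identically, and count both fractions.
5. I will reserve an equal portion of each bead sample for an immunoblot, so that lost protein is not mistaken for lost iron.
6. I will subtract background and divide the bead counts by recovered protein. The fraction of iron lost is then 1 − (corrected counts with copper/corrected counts without copper).
7. I will repeat this with three independent preparations and plot loss against concentration, showing the variation between them.

A reproducible, dose-dependent loss will mean that copper removes iron from Yah1 under these conditions. Whether that damage limits growth is a separate question, and I will word the report accordingly. I can keep the counter booking.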